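How can an assay work perfectly and still undercount?

When papillomavirus DNA inserts into a chromosome, its circular genome breaks. Diagnostic PCR infers this from the disappearance of one short viral stretch. Breaks that spare the stretch produce no change in signal, so those insertions are left out of the tally.

In mass spectrometry, peptides crosslinked to RNA are identified from a list of expected RNA remnants. A list allowing only one phosphate per nucleotide can omit the largest class, which has two, possibly because longer remnants break down.

Both methods define their target more narrowly than the sample does, and neither warns of what it has excluded.

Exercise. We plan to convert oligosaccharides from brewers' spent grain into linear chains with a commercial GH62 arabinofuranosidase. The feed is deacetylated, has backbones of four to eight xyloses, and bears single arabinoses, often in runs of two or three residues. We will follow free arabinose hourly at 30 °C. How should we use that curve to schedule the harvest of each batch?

Solution. The curve reports only on branches that one enzyme accepts, so its plateau need not mean that all are gone. Arabinoses in runs may be the equivalent of breaks outside the PCR target, or remnants missing from the list. We would then harvest branched material and label it linear.

On short grass xylan fragments, arabinose or methylglucuronic acid on the next xylose can protect an arabinose from prolonged GH62 digestion, although GH51 still removes it. Findings vary between laboratories, so for this feed and enzyme it remains a suspicion.

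Before fixing a schedule, test your GH62 on standards with isolated and adjacent arabinoses. Also split a plateau sample, adding fresh GH62 to one half and GH51 to the other. Further release with GH51 alone points to crowding. In that case, repeat the time course with GH51 and harvest when the products migrate with linear standards.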